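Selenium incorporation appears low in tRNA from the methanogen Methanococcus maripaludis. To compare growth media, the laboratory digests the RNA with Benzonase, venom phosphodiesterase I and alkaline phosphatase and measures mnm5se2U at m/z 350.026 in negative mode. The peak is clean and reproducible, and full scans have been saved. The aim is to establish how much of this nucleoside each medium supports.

Most analysts would add enzyme and incubate longer. That reduces the resistant dinucleotide but apparently also yields an unidentified product 154 Da heavier than the nucleoside, as with mnm5s2U. Spiked nucleoside cannot expose this loss. Instead, search all retention times for m/z 504.0 ± 0.2 and the dinucleotide at 656.051. Because evidence is sparse, confirm candidates through selenium isotopes, base fragments and an enzyme-only blank. Divide each of the three areas by its own response factor, then add them. Mark totals that assume equal responses as semiquantitative.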